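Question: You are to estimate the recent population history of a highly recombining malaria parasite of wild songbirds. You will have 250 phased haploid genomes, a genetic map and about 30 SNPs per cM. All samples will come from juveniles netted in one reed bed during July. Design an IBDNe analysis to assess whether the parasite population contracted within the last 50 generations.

Model answer: Individuals gathered at one site in one breeding season may include immediate relatives. Methods that infer population size from common ancestry can confuse this family structure with a shortage of ancestors. Because the whole history is fitted at once, the position of the error need not reveal the age of its source.

Here, young birds bitten by the same mosquitoes may carry sibling parasites. Simulations of human malaria show that segments with an ancestor under 1.5 generations ago can contribute to a dip near generation 20, even without calling errors. That falls inside the window of interest and could be reported as a contraction. Evidence across labs is mixed, so for a bird parasite it is a possibility to test.

Begin by simulating a smooth history with the same sample size, map and marker density, retaining genealogies. Call segments with hmmIBD at about 2 cM. Avoid raising this to 4 cM, which keeps siblings' long segments and can make older estimates less reliable. Identify true segments younger than 1.5 generations, and the calls overlapping them in the same pair. Run IBDNe on true and called sets, before and after removal. If relatives matter, both dips should lessen.

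In the birds' samples, ages are unknown, so calculate each pair's IBD as a fraction of map length and prune at several thresholds reaching 0.25–0.5. Calibrate this unvalidated approximation in the simulations, since removing too much can inflate recent sizes. Report the general trend, and accept a contraction near generation 20 only with independent evidence.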